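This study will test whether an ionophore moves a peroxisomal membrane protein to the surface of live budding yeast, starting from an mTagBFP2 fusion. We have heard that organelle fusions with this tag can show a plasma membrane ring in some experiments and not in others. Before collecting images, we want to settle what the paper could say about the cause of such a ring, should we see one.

The paper may state plainly that many mTagBFP2 organelle fusions can show this ring. It will describe the tag as the probable cause, since green and red fusions lack the ring but also differ in imaging channel and some construct details. Blue background from the wall, medium or mounting remains possible. We will offer no mechanism for the ring's coming and going, which is unexplained.

To choose our wording, we will image the untagged parent in a session with rings, matching treatment, medium, mounting and settings. We will also substitute GFP for mTagBFP2 while retaining promoter, linker, terminus and copy number. Both fusions will be imaged together, with and without ionophore, on several days, and the fraction of ringed cells will be reported by day.

If the parent shows the same ring, we will call it background. If the mTagBFP2 fusion alone shows it, we will write "probable tag artifact." We will attribute surface signal to relocalization only if the ionophore reproducibly brings the GFP fusion to the surface as well.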